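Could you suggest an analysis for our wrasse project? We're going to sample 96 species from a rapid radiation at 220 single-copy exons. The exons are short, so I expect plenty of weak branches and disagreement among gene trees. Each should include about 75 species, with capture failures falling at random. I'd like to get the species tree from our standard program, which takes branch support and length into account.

Your genes will lack only about 22% of species, at random. Hybrid weighted ASTRAL drops behind ASTRAL-III in simulations at 80% missing, where Asteroid and unweighted ASTER should join the analysis. At 20–60% it is the more accurate of the two, so your standard choice fits.

Keep the weak branches, calculate aBayes supports in IQ-TREE, and run:

`astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`

The command handles rescaling, so pass in the supports unchanged. Use the output as your wrasse species tree.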